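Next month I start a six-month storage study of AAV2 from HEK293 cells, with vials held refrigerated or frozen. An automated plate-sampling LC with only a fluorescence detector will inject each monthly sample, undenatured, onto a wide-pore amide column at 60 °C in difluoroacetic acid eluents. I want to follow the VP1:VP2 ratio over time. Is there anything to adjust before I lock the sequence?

Lower the column temperature before your first time point. At 60 °C, incomplete separation puts some of VP1's area into VP2, so your ratio will read roughly half its 25 °C value and can favor the wrong protein. Automation will simply reproduce that error each month, with three convincing peaks. Near 25 °C, the trace almost reaches baseline between VP1 and VP2. Move your integration windows to catch their later elution, then divide the VP1 area by the VP2 area. Lock the sequence at 25 °C for both storage conditions and all six months.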